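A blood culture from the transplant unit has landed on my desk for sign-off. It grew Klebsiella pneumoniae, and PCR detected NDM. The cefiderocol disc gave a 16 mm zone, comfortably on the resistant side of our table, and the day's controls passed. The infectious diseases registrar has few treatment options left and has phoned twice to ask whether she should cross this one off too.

Most people would sign this out as resistant, perhaps after repeating the disc, since it lies below the area of technical uncertainty. But NDM-producing Klebsiella can give zones this small while having susceptible MICs, and another disc would share the bias. I'll report it as pending and set up iron-depleted broth microdilution today, calling it susceptible at 2 mg/L or less under our current table. The evidence is limited and true resistance does occur, so I can promise nothing. I'll tell the registrar that this disc alone cannot rule the drug out.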